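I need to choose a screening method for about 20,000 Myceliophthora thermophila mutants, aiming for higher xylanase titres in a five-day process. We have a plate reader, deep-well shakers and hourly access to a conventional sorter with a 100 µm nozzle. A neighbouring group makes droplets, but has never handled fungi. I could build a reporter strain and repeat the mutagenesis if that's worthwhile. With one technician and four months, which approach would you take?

I'd screen your existing mutants on xylan agar, then in deep wells. A germling reporter can miss gains that appear late in a five-day process. Sorting protoplasts after days of induction is an option in Trichoderma, but you'd have to build the reporter and validate it in your species. That, or developing fungal droplets, could consume your four months.

Spend three weeks establishing the assays against the parent. Over the next five, plate on dyed xylan, restricting colony spread with about 0.1% Triton X-100, and rank by halo relative to colony size. Grow the best 1,000 for five days in deep wells at process temperature, with humidity and parent controls, assaying by DNS or azo-xylan. Retest the top 50 in triplicate, then purify ten from single spores for flasks.

If halos don't track titre in the pilot, screen a few thousand directly in deep wells, using the sorter to deposit single spores. Droplets become worthwhile for repeated, much larger campaigns.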